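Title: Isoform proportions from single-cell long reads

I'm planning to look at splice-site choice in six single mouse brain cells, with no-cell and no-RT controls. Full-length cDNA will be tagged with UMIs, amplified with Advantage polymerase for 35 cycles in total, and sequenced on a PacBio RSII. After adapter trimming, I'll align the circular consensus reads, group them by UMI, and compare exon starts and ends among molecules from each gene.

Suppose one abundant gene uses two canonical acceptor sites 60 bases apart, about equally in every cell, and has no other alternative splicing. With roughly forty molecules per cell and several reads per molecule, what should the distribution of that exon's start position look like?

My first thought is whether 35 cycles and long-read errors could move a junction. Taking a rough polymerase error rate of one in ten thousand to one in a hundred thousand per base per doubling, a 2 kb cDNA ends up with around one to several errors, mostly substitutions. Circular consensus reads add perhaps up to a percent, mostly small indels. An error beside the junction can nudge its alignment by a few bases, but the two acceptors are 60 bases apart. To confuse them, I would need a precise 60-base gain or loss in a sizeable share of molecules, which these errors will not supply. Comparing several reads per UMI also removes much of the scatter.

Next I wonder whether amplification could skew the proportions. Sixty bases is only about 3% of a 2 kb cDNA, so any length advantage should be small, and counting UMIs removes most of it when molecules are read several times. Errors within UMIs or late-cycle chimeras could add a few spurious molecules, but merging near-identical UMIs handles much of that, and neither process creates a new acceptor position.

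The larger source of variation is simply sampling. With forty molecules and equal usage, the standard deviation of the count at either site is the square root of ten, or about three molecules.

I therefore expect two sharp peaks, exactly 60 bases apart at the canonical acceptors, with about twenty molecules each per cell and essentially nothing between them. A few calls may sit a base or several off either peak, and I would treat those as alignment noise. Splits as uneven as roughly 14 to 26 are compatible with equal usage, and pooling all six cells should give about 120 molecules per peak.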